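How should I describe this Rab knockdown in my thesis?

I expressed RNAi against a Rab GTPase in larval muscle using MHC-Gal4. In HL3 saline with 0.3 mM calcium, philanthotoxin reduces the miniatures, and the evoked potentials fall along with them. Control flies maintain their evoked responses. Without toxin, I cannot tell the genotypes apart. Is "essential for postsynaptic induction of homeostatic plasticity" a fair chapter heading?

Homeostatic potentiation can be entirely absent at 0.3 mM calcium yet present at 1.5 mM, including in muscle knockdowns whose basal transmission seems normal. Your heading therefore outruns your data. Such recovery is known from just one pathway, and other mutants fail at both levels, so test your Rab directly.

Run knockdown and control, each with and without toxin, at 1.5 mM. Leave magnesium alone and use two-electrode voltage clamp, as big voltage responses can mask defects. Work out quantal content (mean evoked amplitude ÷ mean miniature amplitude) against each genotype's own untreated value, which may itself be reduced here. A compensating synapse doubles it when miniatures halve.

Should compensation return, map the boundary at 0.5, 0.7 and 1.0 mM. Then give toxin at 0.3 mM, move to 1.5 mM and record without delay. A full response suggests induction was working, especially if a GluRIIA background shows the same calcium dependence. Your chapter would then concern calcium-sensitive expression. A persistent block, with controls compensating, supports "essential" over those concentrations but leaves "induction" unproven.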